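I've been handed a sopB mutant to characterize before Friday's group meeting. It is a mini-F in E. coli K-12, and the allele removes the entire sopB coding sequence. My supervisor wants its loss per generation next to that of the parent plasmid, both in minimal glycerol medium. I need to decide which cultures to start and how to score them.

The obvious thing is to grow the mutant and its parent without selection and count the cells that keep the plasmid. Is there any reason that would mislead me?

It does mislead when someone is judging a SopB protein that stimulates the SopA ATPase poorly. Such variants look nearly normal at their own locus in mini-F, yet raise loss hundreds of times when sopAB comes from another plasmid at roughly ten times the usual level. But my allele has no coding sequence left. There is no partly active SopB whose weakness could be concealed, and changing the position or expression of the operon would still yield no SopB. The ordinary assay measures exactly what I was asked for.

I'll pregrow both strains with selection, dilute into antibiotic-free medium, and plate samples on LB at intervals. Replica-plating gives the retaining fraction F, and loss over g generations works out to 1 − (F_end/F_start)^(1/g) per generation. Tonight I'll start three cultures of the deletion and three of the parent.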